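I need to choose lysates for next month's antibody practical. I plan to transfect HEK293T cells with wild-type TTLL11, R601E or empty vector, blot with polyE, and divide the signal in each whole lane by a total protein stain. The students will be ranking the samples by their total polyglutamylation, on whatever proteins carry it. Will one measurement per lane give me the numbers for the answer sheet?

R601E makes me pause, because I know how it behaves in these cells. Its tubulin glutamylation drops markedly, yet an unidentified polyE band between α and β stays. If I were reporting activity on tubulin, a broad box could flatter the mutant. I would have to find each subunit with its own antibody and leave that band out.

But the answer sheet asks for polyglutamylation on any protein. The middle band belongs in that total whether it is a separate protein or a minor form of tubulin. Removing it would discard part of the very thing the class is measuring, and identifying the subunits would not change the sum.

So this needs only ordinary care. I will load equal amounts of protein, keep the exposure below saturation and use the empty vector lane to show what the cells contain without added enzyme. I will head the column "total polyE signal per unit protein" and go ahead with one box around each lane.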